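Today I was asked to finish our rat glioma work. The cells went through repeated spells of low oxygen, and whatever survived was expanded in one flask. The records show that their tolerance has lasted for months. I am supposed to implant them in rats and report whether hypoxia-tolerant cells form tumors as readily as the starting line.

Lasting tolerance doesn't tell me the flask is pure. Ordinary cells may have survived too, and they could build nearly the entire tumor, so size alone won't answer this. Before implanting, I need an inherited feature that separates the populations, perhaps DNA content or a copy-number change. I will measure the selected fraction in the implanted batch and again in every tumor, excluding host cells with a tumor-specific marker. If that fraction collapses, I will credit the growth to the cells I find, and test purified tolerant cells separately.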